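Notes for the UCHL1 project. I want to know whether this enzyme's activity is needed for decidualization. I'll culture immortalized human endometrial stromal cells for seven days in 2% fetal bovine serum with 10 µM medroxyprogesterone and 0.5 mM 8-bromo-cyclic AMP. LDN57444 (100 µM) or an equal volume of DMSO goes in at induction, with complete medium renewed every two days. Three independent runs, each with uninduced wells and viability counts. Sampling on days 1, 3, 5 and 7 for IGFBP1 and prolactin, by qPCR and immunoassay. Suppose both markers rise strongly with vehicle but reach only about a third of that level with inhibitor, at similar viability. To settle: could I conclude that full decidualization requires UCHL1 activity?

The number I would look at first is your dose. LDN57444 has nominal biochemical IC50 values of roughly 0.9 µM for UCHL1 and 25 µM for UCHL3. At 100 µM you are about a hundredfold above the first and fourfold above the second, which on a simple inhibition curve gives roughly 99% and 80% inhibition. To spare most UCHL3, the free concentration inside cells would need to be around 5 µM or less, a twentyfold drop. Protein binding and limited uptake could lower it, but 2% serum supplies only around 7 µM albumin, and you replenish the drug every two days. You cannot count on selectivity, and a large UCHL3 contribution is plausible.

The compound is also hydrophobic and poorly soluble in water, so at 100 µM it may precipitate, aggregate or disturb unrelated proteins. Nor does the biochemical potency guarantee that it inhibits UCHL1 in intact cells. Similar viability argues against cell death as the explanation, but a week of disturbed protein turnover or signalling could easily cut IGFBP1 and prolactin threefold in living cells. DMSO controls only for the solvent, and agreement between qPCR and immunoassay confirms the decrease without identifying its cause.

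So no, you could conclude that 100 µM LDN57444 blunts decidual marker induction, but not that full decidualization requires UCHL1 activity. To settle that, knock out or knock down UCHL1, then restore either the wild-type enzyme or catalytically inactive C90S at comparable levels. Loss of induction that only the wild type rescues would establish the requirement. Alongside that, titrate the drug from about 1 to 100 µM, checking UCHL1 and UCHL3 engagement with an activity probe, and treat the UCHL1-null cells too. If it still suppresses their markers, that effect is off-target.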